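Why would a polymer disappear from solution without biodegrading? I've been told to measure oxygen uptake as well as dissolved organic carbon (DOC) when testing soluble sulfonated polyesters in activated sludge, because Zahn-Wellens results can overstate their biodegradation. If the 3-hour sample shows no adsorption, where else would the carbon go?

Where it goes is unsettled. Breakdown products might stick to sludge or glass, material might precipitate, or cells might take it up with little oxidation. A 3-hour sample misses any of these happening later.

The gap itself is real: such a polyester can lose over 70% of its DOC while oxygen uptake indicates only about a third biodegraded. Oxygen exposes the shortfall under all three explanations. Measure both in the same set of bottles, report DOC loss as removal, and call the polymer biodegradable when blank-corrected uptake reaches 60% of theoretical oxygen demand.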